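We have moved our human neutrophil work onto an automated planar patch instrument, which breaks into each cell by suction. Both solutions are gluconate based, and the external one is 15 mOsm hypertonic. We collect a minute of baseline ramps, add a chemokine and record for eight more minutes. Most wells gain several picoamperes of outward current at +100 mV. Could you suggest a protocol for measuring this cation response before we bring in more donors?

First run wells without chemokine, because your current may grow anyway. A chip dialyzes neutrophils just as a pipette does, and dialysis activates their LRRC8A-dependent anion current even in hypertonic solution. Gluconate carries it with about a sixth of chloride's permeability, enough to mimic your response.

1. Put 100 µM NPPB in every external solution, including the chemokine addition, starting before break-in. This is the essential change.
2. Keep internal ionic strength near 150 mM, since lowering it enlarges the anion current.
3. Suppress proton current with 100 µM free Zn²⁺, allowing for gluconate's binding of zinc and calcium.
4. Test the response with and without NPPB in amphotericin-perforated wells, where the anion current should remain essentially absent. This reveals whether the drug affects your cation channel.
5. At the end of pilot runs, switch external gluconate to chloride, matching free divalents and correcting junction potentials. Extra outward current means the block is incomplete.

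If you need no internal chelator or messenger, you could use perforation for every donor, although the NADPH oxidase may activate spontaneously.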